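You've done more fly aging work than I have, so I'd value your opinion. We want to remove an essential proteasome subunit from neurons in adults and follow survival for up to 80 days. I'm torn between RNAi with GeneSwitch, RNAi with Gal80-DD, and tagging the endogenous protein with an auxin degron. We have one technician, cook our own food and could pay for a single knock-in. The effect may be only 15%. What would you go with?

I'd go with GeneSwitch RNAi, provided it passes a leak test. Genetic background alone can shift lifespan by 15%, and GeneSwitch lets you compare siblings that developed identically and differ only in adult food.

Gal80-DD only partly represses nSyb-Gal4 at 25°C, even on trimethoprim, a serious risk with an essential gene. The degron needs months of building and validation, the tag may impair the subunit, and depletion relies on the very proteasome you are removing.

1. Pilot two independent hairpins with elav-GeneSwitch at 0, 50 and 200 µM RU486. GeneSwitch can leak enough to shorten life despite normal eclosion, so compare uninduced flies with driver-only controls for eclosion, day 1 climbing and early survival.
2. Confirm the effect by staining brains for ubiquitinated protein or Ref(2)P, in both young and older flies, including uninduced ones to catch leak. Whole-head qPCR will understate neuronal knockdown.
3. Rear at controlled density, allow two days of mating, then separate the sexes and randomize siblings to drug or vehicle. Include the driver with a control hairpin on both foods, since RU486 itself can alter lifespan, especially in mated females.
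4. Add RU486 from an ethanol stock once the food is below about 60°C. Split one batch for both treatments and match the ethanol. A little food dye in both additions reveals poor mixing.
5. Use 150 to 200 flies per group, at 20 to 25 per vial and 25°C, flipping and scoring coded vials three times a week. Six groups of one sex make about 50 vials, which one technician can manage.
6. Repeat with an independent cohort, starting a few weeks later, and account for vial effects in the survival analysis.

If both hairpins cause problems without drug, try another neuronal GeneSwitch line or nSyb-Gal4 with Gal80-DD. For the latter, rear on 1 mM trimethoprim at 18°C to tighten repression, move to plain food at 25°C at eclosion, and repeat the leak checks. After that, try Gal80ts, accepting shorter lives at 29°C. Save the knock-in money unless RNAi proves too weak or you need rapid, reversible depletion. In that case, first check that homozygous tagged flies carrying TIR1 live normally without auxin.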